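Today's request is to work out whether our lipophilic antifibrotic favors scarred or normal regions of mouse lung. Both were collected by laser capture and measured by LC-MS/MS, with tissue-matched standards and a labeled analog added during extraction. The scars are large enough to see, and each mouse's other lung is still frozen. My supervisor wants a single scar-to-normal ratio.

Simply dividing scar by normal is tempting. But capture might shortchange the two tissues differently, putting my ratio on the wrong side of one. Our standards skipped the dissection, so they would look fine regardless.

I'll hand-trim both tissue types from the stored lungs and measure their homogenates. Pairing by mouse, I'll compute captured/homogenate concentrations and take each tissue's geometric mean, f. The number to send is raw ratio × f(normal) / f(scar), with an interval reflecting both factors. Only that check tells me whether this drug needs correcting.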